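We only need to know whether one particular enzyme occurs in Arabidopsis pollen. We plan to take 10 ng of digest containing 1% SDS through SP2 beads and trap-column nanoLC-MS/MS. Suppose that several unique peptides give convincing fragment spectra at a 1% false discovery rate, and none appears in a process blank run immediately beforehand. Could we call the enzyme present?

Best answer: Carryover from earlier injections is the standard objection, and your blank would answer it.

There is also a reagent that may accompany the sample into the instrument and suppress its signal. That misleads whenever a conclusion rests on amounts or absences. SDS probably does so here: although 5% is tolerable with 250 ng of peptides, 1% with 10 ng leaves only about a quarter of the identifications. This is why nanogram surveys do better with 0.01–0.1% mixed-length polyethylene glycol before SP2.

Your claim, though, rests solely on a positive. Suppression can hide peptides, but it cannot manufacture several matching fragment spectra. Given that result, report the enzyme as present and show the spectra and blank, with no need to repeat the preparation.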